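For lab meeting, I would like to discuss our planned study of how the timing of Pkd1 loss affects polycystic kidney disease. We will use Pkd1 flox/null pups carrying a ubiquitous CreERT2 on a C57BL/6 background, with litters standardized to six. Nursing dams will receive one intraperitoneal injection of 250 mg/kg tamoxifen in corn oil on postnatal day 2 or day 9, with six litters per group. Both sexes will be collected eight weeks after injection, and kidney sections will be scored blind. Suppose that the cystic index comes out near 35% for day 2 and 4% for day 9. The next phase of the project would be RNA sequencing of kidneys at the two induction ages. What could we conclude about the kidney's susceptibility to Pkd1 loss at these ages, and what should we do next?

Would 35% versus 4% mean that the younger kidney is more susceptible? It could, since Pkd1 loss is far more cystogenic during kidney development. But that reading requires comparable deletion in both groups.

Who actually receives the tamoxifen? The dam does. It must leave the oil, enter her milk with its active metabolites, be swallowed, and reach the pup's tubules. Between days 2 and 9, pup weight, milk intake and drug metabolism all change. Equal maternal doses therefore needn't give equal kidney exposure, and the older pups might simply delete Pkd1 in fewer cells.

Does the design rule that out? Standardized litters limit competition for milk but don't equalize dose across ages. The null allele means one recombination event suffices, and ubiquitous CreERT2 makes that possible throughout the kidney, but neither guarantees that it happens.

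Could something else explain the gap? Background and follow-up are matched, both sexes are included, and scoring is blind. I doubt that being a week older at collection could produce it.

Isn't mild disease expected at day 9 anyway? Not clearly, because susceptibility falls sharply around days 12 to 14. Gradual delivery through milk might push some deletion past that point, or deletion might be sparse. Cystic index cannot separate either from true resistance.

Would sequencing settle it? Not reliably, since bulk expression would mix age, the fraction of deleted cells and the response to deletion.

So what would I do? I would conclude only that day 2 maternal dosing causes more disease. Before sequencing, I would quantify the recombined allele by digital PCR in tubule-enriched kidney DNA from a few litters per age, about five days after injection, before cyst expansion greatly distorts the proportions. Comparable deletion would support an age effect and justify sequencing, whereas unequal deletion would call for direct pup dosing adjusted to match it. I expect age to contribute, but am unsure how much of this gap would survive matching.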